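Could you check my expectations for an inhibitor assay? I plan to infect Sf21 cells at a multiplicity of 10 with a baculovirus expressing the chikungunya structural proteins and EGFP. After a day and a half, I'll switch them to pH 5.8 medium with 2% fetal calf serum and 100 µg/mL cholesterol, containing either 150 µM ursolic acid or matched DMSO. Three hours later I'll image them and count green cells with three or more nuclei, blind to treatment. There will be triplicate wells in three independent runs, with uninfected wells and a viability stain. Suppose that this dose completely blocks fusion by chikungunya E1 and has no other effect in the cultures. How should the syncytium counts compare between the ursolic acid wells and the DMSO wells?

I'll picture what an infected Sf21 cell has on its surface after a day and a half. It carries the chikungunya envelope proteins, but also the baculovirus fusion protein GP64. If GP64 fired during the medium change, syncytia would form even with E1 completely blocked. To hide the inhibition, though, it would have to supply a large share of the fusion at pH 5.8. GP64 generally needs about pH 5.5 or below for substantial cell fusion, and its response is steep, whereas chikungunya E1 is triggered at around pH 6. Your medium sits in the useful window between them, so I expect little GP64 contribution, provided the pH is checked after all the additions.

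Then I think about the wait before treatment. Insect medium is already mildly acidic, typically pH 6.2 to 6.4, which is near the upper edge of E1 activation. Any cells that fused then would remain fused, since an inhibitor cannot separate them. However, that pH is marginal for triggering, and E1 fusion depends on cholesterol, which is relatively scarce in insect cell membranes. The switch supplies both stronger acidity and cholesterol, so I expect most fusion to follow it, with earlier events adding a small background to both groups. The inhibitor arrives with the trigger, and three hours is enough for syncytia to become visible, well before widespread baculovirus lysis.

Given your assumption of a complete and specific block, I expect many green syncytia in the DMSO wells and far fewer with ursolic acid, where cells should remain green, viable and mostly single. Counts should fall to a low background, though not necessarily to zero. An image taken just before the switch would measure earlier fusion, and an EGFP-only baculovirus at pH 5.8 would measure any GP64 contribution, but I don't expect either to change that comparison.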